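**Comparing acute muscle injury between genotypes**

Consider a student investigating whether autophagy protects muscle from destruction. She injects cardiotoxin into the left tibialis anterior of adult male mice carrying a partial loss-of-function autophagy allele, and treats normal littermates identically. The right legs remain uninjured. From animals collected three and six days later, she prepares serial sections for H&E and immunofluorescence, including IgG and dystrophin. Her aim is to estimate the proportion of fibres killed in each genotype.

The estimate depends chiefly on separating permeability from death. When autophagy is attenuated, IgG uptake and internal dystrophin can extend over most of a section in fibres that apparently survive. Neither stain therefore establishes necrosis.

The student should first define background staining and normal fibre size from each genotype's right legs. Working blind on complete day 3 sections, she then divides the positive fibres into two classes. *Leaky* fibres have normal dimensions and outlines, peripheral nuclei and no neighbouring infiltrate. *Necrotic* fibres are surrounded or invaded by cells and are usually small or irregular. Regenerating and uncertain fibres are recorded separately. For each animal, percentage necrosis is 100 × necrotic fibres / total fibres, and percentage leakiness is calculated likewise.

Because survival has been inferred in only one mouse line, she must check the equivalent region on day 6. Survivors should be full-sized and IgG-negative, with peripheral nuclei and dystrophin back at the sarcolemma. Replacements should be small, centrally nucleated and positive for embryonic myosin. Loss of IgG alone fits either outcome.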